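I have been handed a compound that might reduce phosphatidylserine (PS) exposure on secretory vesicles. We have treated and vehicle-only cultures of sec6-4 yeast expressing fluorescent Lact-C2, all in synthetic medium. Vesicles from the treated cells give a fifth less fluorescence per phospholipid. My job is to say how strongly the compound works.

I first need to know what complete loss would look like. PS-free vesicles still fluoresce, at a level that depends on the medium. In ours it could be two-thirds of the control, which would turn this drop into a 60% loss. Evidence for that level is thin, so I will measure it using probe-expressing sec6-4 cho1Δ cells, which make no PS. I will regrow everything in one medium with 1 mM ethanolamine, then estimate remaining exposure as (treated − cho1Δ) / (vehicle − cho1Δ), assuming a shared background and linear response.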